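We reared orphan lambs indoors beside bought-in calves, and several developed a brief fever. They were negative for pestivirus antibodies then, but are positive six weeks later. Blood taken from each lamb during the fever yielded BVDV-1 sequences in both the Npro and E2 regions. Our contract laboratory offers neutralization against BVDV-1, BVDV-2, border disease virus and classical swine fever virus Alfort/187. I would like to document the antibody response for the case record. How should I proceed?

The usual approach is to test one strain per species and accept a fourfold winner, and its flaw is that one strain may represent its species badly. This matters when antibodies are the only clue to the infection. In particular, sheep that have had a CSFV-related ovine pestivirus may neutralize genotype 2 classical swine fever virus (CSFV) well, but genotype 1 less well than border disease virus. With Alfort/187 alone, they can be recorded as border disease cases.

You, however, have sequences from every affected lamb, taken just before it seroconverted. The virus is already identified as BVDV-1, and its identity does not depend on how well Alfort/187 represents CSFV. Order the standard panel.

1. Send the early and late serum from each lamb, along with the sequencing reports. The pairs link the antibodies to this episode.
2. Ask for both samples to be tested against all four viruses in the same run, with the normal serum controls and checks on virus dose.
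3. Request endpoint titers, since a value reported only as above the last dilution can conceal a real difference.
4. Confirm that each lamb has gone from negative to positive against BVDV-1.
5. In each late sample, divide the highest reciprocal titer by the next highest. A BVDV-1 lead of fourfold or more, repeated across the lambs, is the expected result. Weaker reactions with the other pestiviruses are normal.
6. If a margin is smaller, record that serum as indeterminate by neutralization, which does not overturn its sequence result. If another virus clearly leads, check the sample's identity and repeat the test.
7. Write up the case as sequence-confirmed BVDV-1 infection with seroconversion, giving the titers and test strains.

There is no reason to pay for extra CSFV strains here. Spend that effort on testing the calves for a persistently infected animal.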